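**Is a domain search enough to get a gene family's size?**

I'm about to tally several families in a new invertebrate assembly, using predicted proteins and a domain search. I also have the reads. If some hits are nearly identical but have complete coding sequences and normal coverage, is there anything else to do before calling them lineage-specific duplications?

**Best answer**

Yes, identify the larger stretch of DNA that repeats with them. Make pairwise alignments of their contigs, find where the shared block starts and stops, and put the whole block through protein and profile searches. It may be hundreds of kilobases long, so don't stop at the next gene.

You are looking for several genes of a large DNA virus, such as DNA polymerase, capsid and envelope genes. Copies lying among those are virus-borne and give no evidence that your animal duplicated its own gene. Profiles help because some core viral proteins barely resemble those of distant relatives.

The known example is whiteleg shrimp, where a multicopy nimavirus carries genes resembling innexin and crustacean hyperglycemic hormone and seems to push up both totals. Its frequency in other species isn't established, but your filters wouldn't catch the problem. Those genes have open reading frames, domains and predicted introns, and insertions assembled separately can each show normal coverage.

Publish three numbers: copies in distinct, ordinary host sequence, copies within a virus, and copies with too little flanking sequence to tell. Use the first for your duplication analysis.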